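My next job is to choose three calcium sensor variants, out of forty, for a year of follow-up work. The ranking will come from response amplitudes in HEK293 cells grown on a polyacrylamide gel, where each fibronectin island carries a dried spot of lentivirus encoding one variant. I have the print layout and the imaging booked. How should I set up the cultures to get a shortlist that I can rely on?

I should seed without rinsing. On these arrays, a rinse before seeding or after attachment increases cross-contamination, so a weak variant could borrow signal from a strong neighbour. I'll put cells at 40% confluence onto the fresh print, give them 30 minutes at room temperature, and incubate them in that same medium. A few may still express the variant next door, so I'll exclude unusually bright or out-of-step patches before averaging and ranking. A rinse goes into my protocol only if it outperforms unrinsed dishes from the same print run.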